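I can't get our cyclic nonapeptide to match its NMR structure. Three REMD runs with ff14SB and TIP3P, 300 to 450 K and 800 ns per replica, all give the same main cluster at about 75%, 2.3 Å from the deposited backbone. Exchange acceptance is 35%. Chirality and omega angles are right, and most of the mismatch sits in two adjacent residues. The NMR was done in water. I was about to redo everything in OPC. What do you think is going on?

I'd hold off on OPC and first check whether all three runs share a kinetic trap. In a ring, leaving a basin can require neighbouring psi angles to flip together, and with ff14SB that can be rare even at 450 K. Repeats face the same barrier, so neither their agreement nor good exchange acceptance proves convergence.

Trapping is unconfirmed here. Alternatively, ff14SB may favour the wrong backbone basin, or the deposited structure may be poorly determined there, or a compromise fitted to several exchanging conformers. Start with your existing data:

- Compare both residues' phi and psi with every deposited model. Two changed psi angles suggest a coupled flip. Large changes in the first psi and second phi indicate a flipped peptide plane, as in a type I versus type II turn.
- Follow those angles along each continuous replica. Absent or one-way transitions mean the 75% hasn't equilibrated.
- Back-calculate NOE distances, using inverse sixth-power averaging, and backbone J couplings over the whole 300 K ensemble. If these fit the measurements, or those residues have hardly any restraints, the 2.3 Å doesn't establish that the simulation is wrong. Several NOEs exceeded by 1 Å or couplings off by 2 Hz point to sampling or the force field.

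If either residue is D or N-methylated, check its parameters, including mirrored residue-specific terms for D-residues. Also match the protonation states to the NMR sample's pH.

Then keep ff14SB and TIP3P and extend the ladder until you get repeated crossings, watching for unwanted cis amides. Begin with 100 to 200 ns per replica, half starting from the NMR structure and half from your main cluster. If your cluster keeps losing population at 300 K, trapping is implicated. You can also separately try simulated tempering or, as a diagnostic, ff96 psi parameters.

If it stays dominant despite reversible crossings, I'd try RSFF2 with TIP3P, which has a good record for cyclic peptides, or ff19SB with OPC for easier setup in Amber. If neither force field fits, use time-averaged NMR restraints or reweight against the data, and report the ensemble as experimentally refined.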